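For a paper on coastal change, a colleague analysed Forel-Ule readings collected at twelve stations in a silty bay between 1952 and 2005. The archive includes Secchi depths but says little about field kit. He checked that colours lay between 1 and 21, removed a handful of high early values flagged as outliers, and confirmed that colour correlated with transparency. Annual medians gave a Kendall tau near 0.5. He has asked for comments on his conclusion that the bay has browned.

The conclusion is premature, because a single step midway through a record can produce that tau. One could arise if crews began with just the Forel set (1-11) and later added the Ule set (12-21). Neither of his checks would detect this, and the discarded outliers may be correct readings.

He should restore them, then tabulate yearly maxima, blanks, 11s and classes of 12 or more for turbid samples, starting with Secchi depths up to 2 m. Each year's expected Ule count is its number of turbid samples times the share reaching 12 in comparable full-scale data. Years with almost none against many expected are probably capped, however silent the archive.

The trend should start where Ule classes become consistent, rather than at their first appearance. Capped periods must go completely, as keeping their clear samples would bias the baseline. Since capping is only inferred, he should also compare periods at matched transparency, station and season, and report how exclusion changes tau. If the remainder is too short, the paper should examine Secchi depth instead.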